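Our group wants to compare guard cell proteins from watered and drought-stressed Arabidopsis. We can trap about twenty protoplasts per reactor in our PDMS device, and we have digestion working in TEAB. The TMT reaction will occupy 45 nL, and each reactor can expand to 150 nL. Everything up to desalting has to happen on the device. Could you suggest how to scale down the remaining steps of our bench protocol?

Peptides labeled in PDMS share their reagents with the polymer around them, and the usual hydroxylamine quench followed by formic acid can darken that polymer and create bubbles. Those bubbles can obstruct collection, so simply shrinking your bench recipe is risky. Use Tris to consume the excess tag, which avoids the problem even in TEAB.

1. When the hour of labeling ends, introduce 15 nL of 200 mM Tris at pH 8 for a final 50 mM.
2. Leave the device shaking for an hour to allow for slow mixing.
3. Introduce 60 nL of 10% formic acid. This gives 5% acid in 120 nL, which fits your reactors.
4. Hold at 40 °C for 55 minutes if your lysis surfactant is acid-cleavable. Otherwise, less time may do.
5. Combine the samples and desalt on C18.

These conditions have not been shown to be optimal, and the warning rests on visual observations from one platform. Before committing protoplasts, check that a reagent-only run stays clear. In a spare reactor, add unlabeled peptide after the Tris incubation. If it picks up tags, quench longer or use more Tris.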